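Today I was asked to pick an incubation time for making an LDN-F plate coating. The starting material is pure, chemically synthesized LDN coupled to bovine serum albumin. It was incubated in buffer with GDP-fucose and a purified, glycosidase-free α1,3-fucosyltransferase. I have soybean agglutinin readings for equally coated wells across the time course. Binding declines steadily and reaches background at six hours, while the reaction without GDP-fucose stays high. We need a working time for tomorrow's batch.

I will recommend six hours plus a small margin, reading the fall in lectin binding as conversion to LDN-F in the usual way.

That reading would worry me for a protein made in leaves. There, an antenna can end up without GalNAc, perhaps because it was never extended or because it was trimmed later. An enzyme such as hybrid FucT9a can then leave plenty of fucosylated terminal GlcNAc, which the lectin cannot tell from LDN-F.

Our acceptor, however, is pure synthetic LDN, so every attached sugar unit starts with GalNAc, and nothing in the tube can remove it. There is no terminal GlcNAc to fucosylate. The steady signal without GDP-fucose also shows that the decline depends on the donor. Masking by fucose explains the curve, and I have no reason to order digestions and spectra to hunt for that side product.

I will book eight hours at the same concentrations and temperature, since reaching background only means that remaining LDN is below detection. Tomorrow's batch gets the ordinary endpoint lectin assay with the same control.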